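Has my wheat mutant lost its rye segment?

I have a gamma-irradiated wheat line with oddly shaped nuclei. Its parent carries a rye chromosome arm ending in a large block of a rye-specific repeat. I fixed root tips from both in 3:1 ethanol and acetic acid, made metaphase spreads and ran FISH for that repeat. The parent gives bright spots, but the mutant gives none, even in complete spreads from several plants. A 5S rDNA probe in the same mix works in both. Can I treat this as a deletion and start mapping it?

A FISH spot forms when probe reaches denatured DNA and pairs with enough copies of its target to be seen. A blank therefore means that the target is largely missing or that the preparation prevented detection.

The second possibility deserves attention when nuclei have been fixed in formaldehyde. A concentration that suits the parent can erase even an abundant repeat's signal in a nuclear structure mutant, possibly because crosslinks obstruct the probe. You would check for that on spreads fixed in ethanol and acetic acid.

Your material was prepared that way from the start, so it has no formaldehyde crosslinks and there is no concentration to lower. The parent shows that the rye probe works, and the 5S spots show that the mutant chromosomes can hybridize.

Go ahead and treat the block as lost, or reduced below the detection limit. Run PCR markers along the rye arm, with the parent and a wheat lacking rye as controls, to find out whether the tip or the whole arm has gone.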